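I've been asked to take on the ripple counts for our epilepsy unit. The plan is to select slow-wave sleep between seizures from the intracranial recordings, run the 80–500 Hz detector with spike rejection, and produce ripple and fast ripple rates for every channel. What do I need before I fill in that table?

I need each event's actual frequency. Even behind a steep filter, I should expect about a fifth overall to peak under 80 Hz. So I'll go back to the unfiltered signal and search each spectrum from 60 to 500 Hz, since starting at 80 would only echo my assumption. For low peaks, I'll want several regular raw cycles longer than 12.5 ms, persistence after baseline correction, and nothing distinct above 80 Hz. My first version of the table will put events meeting all three under gamma.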